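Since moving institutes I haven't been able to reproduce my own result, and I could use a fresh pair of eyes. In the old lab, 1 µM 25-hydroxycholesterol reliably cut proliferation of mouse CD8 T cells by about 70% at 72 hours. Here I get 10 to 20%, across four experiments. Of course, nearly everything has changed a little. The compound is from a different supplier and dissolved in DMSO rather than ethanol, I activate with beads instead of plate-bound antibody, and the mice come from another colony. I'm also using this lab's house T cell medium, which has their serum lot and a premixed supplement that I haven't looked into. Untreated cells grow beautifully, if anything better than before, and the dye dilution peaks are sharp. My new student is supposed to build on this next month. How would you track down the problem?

My best bet is the house medium. At 1 µM, 25-HC slows T cells largely by shutting down cholesterol synthesis, so a richer serum or a supplement containing lipids could bypass the block, which would also fit the better growth. Extra albumin, lipoprotein or cyclodextrin can bind the compound too. Read the supplement's ingredients and check the serum percentage today.

Next comes the stock, which may be incompletely dissolved or precipitating on dilution. Make a fresh one in ethanol, in glass, and dilute it from 1 mM straight into warm complete medium. Activation is third, since strong bead stimulation with CD28 could reduce sensitivity. I'd leave the mice until last.

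You can separate these with one cell preparation. Compare house medium with your old recipe, each with beads and plate-bound antibody, using both stocks at 0.3, 1 and 3 µM alongside matched vehicles. Keep your old cell density, IL-2 and timing of addition. If your old lab can send some serum and the original compound, include those. Compare division index and live counts, because percent divided can hide slower cycling.

Also collect spare wells at about 24 hours for Hmgcs1 and Sqle qPCR. If these fall strongly while the cells keep dividing, the compound is working and the cells are probably getting cholesterol elsewhere. If they fall only in your old recipe, suspect binding in the house medium or soluble cholesterol in the supplement, which may cancel their repression by 25-HC. If only the fresh stock works, discard the DMSO one. Should the medium be responsible, swap serum and supplement separately to find the culprit.

If nothing restores the effect, try 5% or lipoprotein-deficient serum, watching viability, then the original supplier's compound, and finally mice from your old source. Once it works, reserve that serum lot and make the dose response your student's first experiment. Dependence on lipid supply could even be a good start to their project.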